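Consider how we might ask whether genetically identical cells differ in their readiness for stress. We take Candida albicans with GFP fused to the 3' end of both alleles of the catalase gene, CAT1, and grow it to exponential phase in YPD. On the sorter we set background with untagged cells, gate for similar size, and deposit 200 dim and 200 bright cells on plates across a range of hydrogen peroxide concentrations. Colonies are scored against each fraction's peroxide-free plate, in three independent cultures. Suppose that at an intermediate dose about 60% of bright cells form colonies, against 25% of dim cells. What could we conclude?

My first question is whether both fractions experience the same dose. A 25 ml plate at a few millimolar holds roughly 50 to 100 micromoles of peroxide, while 200 cells occupy only about ten picolitres. They cannot appreciably deplete it, and cells millimetres apart cannot shelter each other before their fate is settled. Peroxide does decay in rich agar, but equally for both fractions on matched plates.

Next I compare timescales. Sorting takes minutes, whereas a stable protein's level drifts over roughly a generation, an hour or more. Peroxide enters within seconds, while inducing new catalase takes tens of minutes. The sorted state should therefore persist into the challenge, and a head start could matter. GFP maturation blurs the ranking somewhat, which would tend to shrink the difference.

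Could dim cells simply be smaller or sicker? Size gating limits the first possibility, and the peroxide-free plates correct for poor viability and sorting damage. The gap is about 120 colonies against 50, far beyond counting noise of roughly ten. Brightness could still travel with cell age or a broader stress programme, which limits the mechanistic claim without undoing the prediction.

I would conclude that these genetically identical cells differ in stress readiness before exposure, and that high Cat1-GFP marks cells about 2.4 times as likely to form a colony at this dose. Catalase is a plausible cause, but showing that it accounts for the advantage would require manipulating its level.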